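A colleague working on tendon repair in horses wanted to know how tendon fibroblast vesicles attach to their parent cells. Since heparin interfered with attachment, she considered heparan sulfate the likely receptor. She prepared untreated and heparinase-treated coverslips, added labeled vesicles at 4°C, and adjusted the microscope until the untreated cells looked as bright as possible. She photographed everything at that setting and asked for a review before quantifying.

Optimizing exposure on the control is routine, but it leaves room only for a loss. Heparan sulfate can hinder attachment even where heparin, a more sulfated and less selective molecule, blocks it. In fibroblasts, taking it off either the cell or the vesicle can increase binding around 2- to 2.5-fold. Saturated pixels would make that gain look small, and no later analysis could recover it.

She should inspect the treated images for clipping, then reacquire with exposure chosen on a digested coverslip. The response should stay proportional between one tenth and five times the control signal. She also needs mock and chondroitinase ABC coverslips, staining to confirm removal, and a known heparan sulfate-dependent ligand, which should lose most of its binding.

Within each experiment, she should use a single threshold and divide integrated fluorescence by nucleus count. The fold change is the geometric mean of treated/mock ratios from independent repeats. If it rises, immobilized collagen I and fibronectin are sensible candidates to screen next.

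The barrier evidence rests on one fibroblast line, and laboratories disagree. Her repeats must settle the direction for horse cells.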